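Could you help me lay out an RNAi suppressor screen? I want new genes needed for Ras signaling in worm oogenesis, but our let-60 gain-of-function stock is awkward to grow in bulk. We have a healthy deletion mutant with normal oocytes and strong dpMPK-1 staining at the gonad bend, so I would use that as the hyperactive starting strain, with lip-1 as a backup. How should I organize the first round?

First cross your deletion into weak mpk-1 and activated let-60, and measure oocytes at 20 and 25 °C. A hyperactive strain should suppress the former and enhance the latter. Loss of rskn-1 does the opposite despite a bright bend, so your screen could start from reduced output. Score early pachytene staining too, since premature activation there is what is linked to Ras-driven small oocytes. Your backup needs the same regional and oocyte checks, as labs dispute whether lip-1 loss raises or lowers germline signaling. Order clones once a strain passes.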